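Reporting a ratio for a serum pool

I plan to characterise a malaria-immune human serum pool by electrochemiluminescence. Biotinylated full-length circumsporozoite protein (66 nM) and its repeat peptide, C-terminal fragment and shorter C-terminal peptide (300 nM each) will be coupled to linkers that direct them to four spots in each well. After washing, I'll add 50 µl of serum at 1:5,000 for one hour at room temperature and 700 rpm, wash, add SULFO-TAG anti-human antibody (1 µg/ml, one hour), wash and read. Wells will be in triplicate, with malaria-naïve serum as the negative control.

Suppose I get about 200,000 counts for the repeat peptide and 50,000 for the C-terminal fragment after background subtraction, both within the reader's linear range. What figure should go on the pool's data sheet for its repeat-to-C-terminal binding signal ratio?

Your full-length protein shares epitopes with both spots of interest, and the short peptide overlaps the C-terminal fragment, so the spots could compete for antibody. To shift the ratio much, they would have to remove a substantial and unequal share of the two antibody populations. The spots are tiny, however, and capture is limited by transport to their surfaces even with shaking. As a rough estimate, each clears antibody from a few microlitres of your 50 µl in an hour. The full-length spot also draws on both populations, so part of that small loss cancels.

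I also considered whether the coupling could misdirect antigen, since excess biotinylated peptide could occupy another linker when they are pooled. The normal stop step blocks spare sites, and biotin binding barely exchanges over these times, so appreciable mixing is unlikely. Biotin from serum diluted 1:5,000 is negligible.

Finally, biotinylation and tethering can affect epitope exposure, while washing and the detection incubation favour antibodies that dissociate slowly, including those bound bivalently to repeats. That would matter for a ratio of antibody concentrations, but it is part of the binding signal you are reporting. Both spots receive the same washes, SULFO-TAG antibody and read buffer.

Put 4.0 on the data sheet, from 200,000 divided by 50,000. Describe it as the background-subtracted repeat-peptide to C-terminal-fragment binding signal ratio, measured at 1:5,000 in this four-antigen assay.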